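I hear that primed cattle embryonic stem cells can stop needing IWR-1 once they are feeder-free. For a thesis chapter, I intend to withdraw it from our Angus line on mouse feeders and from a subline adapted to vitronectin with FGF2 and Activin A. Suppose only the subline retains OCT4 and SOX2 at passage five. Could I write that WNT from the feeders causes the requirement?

Write that IWR-1 probably counters WNT secreted by the feeders. Your subline also differs in substrate, Activin A and adaptation, and any of those could account for the contrast. Mention that findings vary among labs, and confirm yours on vitronectin with and without 2.5 µM IWR-1, each with and without 3 µM CHIR99021. This WNT activator should erase the markers only when IWR-1 is absent.

To establish whether feeders create the need, though not whether they act through WNT, add a parallel withdrawal in otherwise identical cultures with and without feeders.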